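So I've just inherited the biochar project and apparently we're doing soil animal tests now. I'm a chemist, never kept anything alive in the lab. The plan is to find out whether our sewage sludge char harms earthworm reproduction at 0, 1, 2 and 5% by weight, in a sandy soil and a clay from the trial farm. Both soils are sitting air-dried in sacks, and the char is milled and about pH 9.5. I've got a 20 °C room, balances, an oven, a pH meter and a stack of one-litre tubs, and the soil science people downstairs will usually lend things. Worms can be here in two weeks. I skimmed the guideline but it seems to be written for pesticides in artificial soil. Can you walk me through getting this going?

Follow OECD 222 with your soils substituted (ISO 11268-2 covers field soils).

1. Order about 500 adult Eisenia andrei, 300 to 600 mg, with a clitellum (the swollen band).
2. Sieve soils to 4 mm. Measure moisture and water holding capacity for every mixture, since char changes both. Ask downstairs now for each one's water content at about −40 hPa suction (pF 1.6).
3. Prepare four tubs per dose and eight controls per soil, each 500 g dry weight, plus four of artificial soil (at 55% of capacity) to check worm health.
4. Mix char in dry, then wet each tub to that water content without stirring. The guideline's 40 to 60% of capacity can leave field soils too dry for breeding, especially clay, which holds water tightly. Without suction data, start near 70% (clay 75%) and adjust with a borrowed tensiometer. Leave a week and measure pH.
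5. Acclimatise worms in untreated soil for a few days, then add ten, weighed, per tub. Perforate the lids, randomise positions and give 16 hours of light daily.
6. Weekly, restore water by weight and feed 5 g dried manure, moistened, from unmedicated horses or cattle.
7. On day 28, remove, count and weigh adults. Return soil and cocoons, and feed once more.
8. On day 56, drive juveniles up in a water bath warming from 40 to 60 °C, then hand-sort the remainder.

Controls need at least 30 juveniles per tub, a coefficient of variation within 30% and adult mortality within 10%. If char raises pH appreciably, include limed controls to separate alkalinity from toxicity.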